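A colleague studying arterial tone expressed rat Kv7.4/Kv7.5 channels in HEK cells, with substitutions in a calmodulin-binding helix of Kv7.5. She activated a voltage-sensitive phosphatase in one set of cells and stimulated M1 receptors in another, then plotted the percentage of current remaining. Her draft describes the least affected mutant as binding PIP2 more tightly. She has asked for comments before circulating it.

Measure absolute current density with and without PIP5K, which raises membrane PIP2, before keeping that sentence. Use identical channel DNA amounts and Kv7.4 to Kv7.5 ratios, and record where voltage activation saturates. For each construct, divide mean density with the kinase by mean density without it, then bootstrap the difference from the wild-type heteromer.

Healthy basal current with a smaller gain would support the draft. Low basal current with a larger gain, full rescue and normal surface expression would indicate that the mutant actually needs more PIP2. Incomplete rescue would leave the matter open, because conduction, coupling or trafficking might be impaired.

Percentages cannot distinguish these outcomes. Sluggish lipid exchange could protect a current from both the phosphatase and the receptor, so the two plots may agree for the same misleading reason. Describe decay and recovery separately as kinetics, and claim only reduced sensitivity to depletion for now.

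The precedent involves just one residue, so an excised-patch diC8-PIP2 titration should test whether it applies to these vascular channels.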